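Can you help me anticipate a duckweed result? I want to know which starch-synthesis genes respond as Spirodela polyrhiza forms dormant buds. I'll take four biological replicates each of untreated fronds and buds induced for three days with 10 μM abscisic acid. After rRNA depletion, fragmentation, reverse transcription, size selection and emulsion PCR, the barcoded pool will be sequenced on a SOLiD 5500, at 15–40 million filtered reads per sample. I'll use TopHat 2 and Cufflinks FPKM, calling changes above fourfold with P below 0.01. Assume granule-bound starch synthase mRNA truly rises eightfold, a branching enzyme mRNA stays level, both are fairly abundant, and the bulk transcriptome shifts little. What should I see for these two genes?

RNA-seq samples fragments from the transcript pool, so a gene's read count depends on its abundance, its length and how efficiently its fragments pass through library preparation. FPKM adjusts for length and sequencing depth. Because the bulk transcriptome shifts little, that normalisation gives you a fair comparison between fronds and buds.

Fragmentation, reverse transcription, size selection and amplification do favour some sequences, which raises the question of whether the method could create your pattern. To do so, it would have to treat the same transcript severalfold differently in the two tissues. Here each gene has the same sequence and goes through the same protocol in both, and the barcoded libraries are sequenced as a pool. A transcript recovered at half efficiency is recovered at about half efficiency on both sides, so the bias cancels in its fold change. It affects comparisons between different genes, but should not change either of your calls.

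Depth is also ample. As a rough illustration, a transcript taking 100 of every million filtered reads would receive 1,500–4,000 reads per sample, with counting noise of only 2–3%. Biological variation will be larger, but four replicates should readily resolve an eightfold rise, which is twice your fold-change cutoff.

Granule-bound starch synthase should therefore show about eight times the FPKM in buds, a log2 fold change near 3. The estimate might land roughly between six- and elevenfold, with P well below 0.01, so it will be called upregulated. The branching enzyme should be well detected in both tissues at similar FPKM, with a log2 fold change near zero, and will not be called differentially expressed.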